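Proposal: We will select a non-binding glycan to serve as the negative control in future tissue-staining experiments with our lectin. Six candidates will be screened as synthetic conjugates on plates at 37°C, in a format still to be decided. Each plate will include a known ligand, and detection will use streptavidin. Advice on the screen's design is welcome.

Review: The usual worry, that inactive lectin would make everything look negative, is covered by the known ligand on each plate.

My concern is that a simplified target will be used to predict behaviour in an intact setting. Binding often relies on nearby structure to hold the contacts correctly, and drops when that is lost. A protein fragment purified by unfolding, for example, can retain both its binding motifs yet barely use the weaker one, possibly because they are no longer aligned.

Here the carrier and spacer determine how each sugar is held. By selecting for silence, you could pick a badly displayed ligand, and later mistake real binding to your control for background.

A glycan can be silent on one carrier and bind on another, though how often is unknown. Please screen all six on both polyacrylamide and albumin, at about 10 µg/ml with bare-carrier blanks, at 37°C and 4°C. Verified coating is no proof of accessibility. Adopt a candidate only if it fails throughout, and cells engineered to display it bind no more lectin than empty-vector controls.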